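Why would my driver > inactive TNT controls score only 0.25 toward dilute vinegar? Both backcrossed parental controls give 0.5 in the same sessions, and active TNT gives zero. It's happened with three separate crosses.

My best bet is that the inactive TNT isn't inert in these neurons. It can't cleave synaptobrevin, but expressing it can still weaken attraction to a dilute stimulus, giving a score between normal and silenced animals. Normal parental controls argue against background or the insertion alone, so the deficit seems to need expression. A strong driver could make enough protein to burden the cells, though that mechanism is unproven.

The other serious possibility is that your inactive stock is contaminated with active TNT. A mixture of normal and silenced offspring could average 0.25, and all three crosses would inherit the problem. Set up eight to ten single-male crosses from that stock to the driver. Families splitting between roughly 0.5 and zero suggest contamination, while uniform scores near 0.25 suggest an expression effect. Sequencing across the inactivating mutation in several individuals checks identity directly. Replace the stock if it's mixed.

Alongside those, cross the driver to UAS-GFP. If that also scores low, the neurons are probably sensitive to protein load, so try a weaker driver or rear all groups cooler, around 20 to 22°C. If GFP scores 0.5, the problem is specific to the inactive TNT line.

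Should it persist with a verified stock, confirm the result with Kir2.1 and its parental controls. Report all the groups meanwhile, with 0.5 as normal attraction and inactive TNT as intermediate, and give confidence intervals for the differences. Assuming comparable expression, you can credit the drop from 0.25 to zero to synaptic block, but the rest may be nonspecific.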